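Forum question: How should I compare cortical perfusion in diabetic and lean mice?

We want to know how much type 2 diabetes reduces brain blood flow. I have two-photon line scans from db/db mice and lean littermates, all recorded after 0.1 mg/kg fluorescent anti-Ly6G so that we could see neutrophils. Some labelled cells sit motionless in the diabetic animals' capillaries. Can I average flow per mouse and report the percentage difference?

Best answer: Most people would compare those averages, trusting identical injections to cancel out. That requires both groups to respond alike. In amyloid mice, even this non-depleting dose can raise flow, probably by weakening neutrophil adhesion, while wild-types have few stalls to relieve. The gap therefore narrows. Your motionless cells do not exclude this, because others may have been released.

The low-dose evidence is thin, labs' results are mixed, and diabetes needs its own test. In age-matched mice of both genotypes, scan the same vessels before injection and throughout your usual imaging period. Include vehicle or isotype controls for drift, and test the genotype-by-treatment interaction.

Let a be the antibody-evoked fractional rise in diabetic mice, w the rise in lean mice, and d your observed fractional deficit. The untreated deficit is approximately 1 − (1 − d)(1 + w)/(1 + a). Propagate the uncertainties and compare this with the new animals' baseline deficit.

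Until then, report a deficit after anti-Ly6G that may understate the effect of diabetes. Next time, scan before labelling.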